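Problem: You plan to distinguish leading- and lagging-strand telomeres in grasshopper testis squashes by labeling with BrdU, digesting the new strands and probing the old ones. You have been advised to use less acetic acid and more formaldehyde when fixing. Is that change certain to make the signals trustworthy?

No, the recipe is untested for grasshopper telomeres. In Drosophila testes probed for rDNA, 45% acetic acid fixation produces signal without BrdU, according to bench observation rather than formal measurement. Assume your squashes could also light up without selective strand removal.

Start with 13% acetic acid/4% formaldehyde for 4–5 minutes, which yields scorable sister-specific signals in flies. Process BrdU-free testes in both this and 45% acetic acid/2.2% formaldehyde beside a labeled positive control. Look for signal only in labeled tissue with the 13% recipe, and adopt it on that result.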